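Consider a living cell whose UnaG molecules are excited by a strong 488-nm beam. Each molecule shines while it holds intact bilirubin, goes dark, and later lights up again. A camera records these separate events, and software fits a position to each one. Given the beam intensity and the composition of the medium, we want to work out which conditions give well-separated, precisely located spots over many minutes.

The decisive step is to scavenge oxygen while supplying bilirubin, even though the cell is alive. The switching cycle shows why.

An event ends when bound bilirubin is photo-oxidized. At intensity I in W/cm², k_off ≈ 0.10 × I per second in air and 0.02 × I with scavenger. Off-switching therefore persists, but more slowly. At 300 W/cm², the mean bright time, 1/k_off, grows from about 33 ms to about 170 ms. Longer events deliver more photons, and localization error falls roughly as the inverse square root of photon number. Keeping oxygen to encourage blinking merely cuts events short, often below detection.

Recovery requires fresh ligand, so k_on ≈ 0.12 × B per second, with B in µM. Balancing the two flows gives a fluorescent fraction of k_on/(k_on + k_off). For B = 0.3 and I = 300 with scavenger, this is 0.036/6.036, or about 0.6%. Crowding can thus be relieved by lowering B without sacrificing photons.

Illumination in air also generates reactive oxygen species, the probable reason unprotected cells freeze and the supplemented buffer protects them. Each additive's share is uncertain.

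The procedure follows.

1. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, to absorb the acid from glucose oxidation.
2. At the last moment, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. Thiols, ascorbate and ultraviolet light are unnecessary.
3. Illuminate at about 300 W/cm² in ample liquid, then restore growth medium.
4. Expose for over 150 ms to collect around 1,200 photons per event, allowing about 12 nm precision for immobilized molecules. Shorter frames cost precision, and one-second reconstructions need high-density fitting. Expect counts to halve and level off.
5. Confirm the photon gain against a scavenger-free dish. Monitor movement, shape and viability staining for hours in exposed and unexposed cells.

Kinetics cannot guarantee health. Hours of survival after up to 15 minutes of light are supported only for epi-illuminated Cos7 cells, so recheck other cells, doses and follow-up times. Oxygen-dependent processes may be disturbed.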